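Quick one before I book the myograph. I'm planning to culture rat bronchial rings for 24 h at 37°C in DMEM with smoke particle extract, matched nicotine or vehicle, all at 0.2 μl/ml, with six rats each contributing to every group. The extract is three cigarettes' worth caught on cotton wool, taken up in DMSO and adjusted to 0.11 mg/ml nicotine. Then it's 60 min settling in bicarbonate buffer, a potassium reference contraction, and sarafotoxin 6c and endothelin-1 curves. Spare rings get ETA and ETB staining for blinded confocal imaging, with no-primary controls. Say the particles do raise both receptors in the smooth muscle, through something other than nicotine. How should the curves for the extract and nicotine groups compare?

The extract rings should contract more strongly to both agonists, with higher maxima relative to the potassium reference, while the nicotine curves should sit close to vehicle. The extract curves may also shift left, depending on how much receptor reserve the tissue has.

Sarafotoxin 6c is selective for ETB, so extra ETB on the smooth muscle raises that curve. Endothelin-1 activates both subtypes, but if you run it after the sarafotoxin response has faded and ETB is desensitised, it mainly reports the extra ETA. The extract and nicotine groups both receive about 22 ng/ml nicotine, so the gap between them reflects the other smoke constituents.

I did consider whether a day in culture with DMSO could muddy this, since culture alone can change endothelin responses. However, 0.2 μl/ml is only 0.02% DMSO, well below the 0.1% routinely used as a vehicle, and it washes out during settling. All three groups also share the same solvent, culture time and rats. Culture would have to push the responses to their ceiling to hide the difference, and there is little reason to expect that after one day.

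Go ahead and book the myograph. Compare the fitted maxima within each rat, with n = 6, and expect the staining to agree, with brighter smooth muscle ETA and ETB after extract than after nicotine or vehicle.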